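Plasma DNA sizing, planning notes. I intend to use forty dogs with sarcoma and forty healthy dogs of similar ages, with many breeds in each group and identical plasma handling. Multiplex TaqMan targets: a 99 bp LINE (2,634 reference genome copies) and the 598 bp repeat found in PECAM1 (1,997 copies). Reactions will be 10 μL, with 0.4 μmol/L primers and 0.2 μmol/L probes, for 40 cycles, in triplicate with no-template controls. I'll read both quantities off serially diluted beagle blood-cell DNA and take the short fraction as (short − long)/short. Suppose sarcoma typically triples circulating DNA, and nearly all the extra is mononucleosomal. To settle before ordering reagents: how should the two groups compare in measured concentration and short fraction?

Let's work out what each assay can see. A mononucleosomal fragment is about 167 bp, so it cannot carry the 598 bp target. With roughly random breakpoints, the 99 bp target survives about (167 − 99 + 1)/167 of the time, or 40%. The extra DNA therefore raises the short signal at a discount and barely changes the long one.

For a rough example, we give a healthy dog one unit of DNA, 60% mononucleosomal and 40% long. It reads about 0.65 on the short assay and perhaps 0.3 on the long. Adding two mononucleosomal units takes the short reading to about 1.45, and the short fraction rises from about 0.55 to 0.8.

Could copy number differences undo that? Any peculiarity of the beagle standard rescales both groups alike. Differences between dogs add scatter, but totals over thousands of dispersed copies should vary modestly. We would need a systematic difference approaching twofold between two groups of many breeds, which is implausible.

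Could the short reaction starve the long one? Its primers cap the product at 0.4 μmol/L, consuming roughly 80 μmol/L of nucleotides from a typical 800. The targets start at similar genomic copy numbers, and our sarcoma example gives the short one about a sixfold template excess, under three cycles. That is a modest lead for a multiplex. Less efficient long amplification could widen it and cause some late suppression, but this would exaggerate the expected difference rather than reverse it. We should allow enough extension time for 598 bp.

We should therefore expect the sarcoma group to have both a higher concentration by the short assay and a higher short fraction, with the long concentration about unchanged. The measured rise will probably be roughly two- to two-and-a-half-fold for a true tripling, and the short fraction is a relative index rather than an exact mass fraction. We can order the reagents on that basis.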